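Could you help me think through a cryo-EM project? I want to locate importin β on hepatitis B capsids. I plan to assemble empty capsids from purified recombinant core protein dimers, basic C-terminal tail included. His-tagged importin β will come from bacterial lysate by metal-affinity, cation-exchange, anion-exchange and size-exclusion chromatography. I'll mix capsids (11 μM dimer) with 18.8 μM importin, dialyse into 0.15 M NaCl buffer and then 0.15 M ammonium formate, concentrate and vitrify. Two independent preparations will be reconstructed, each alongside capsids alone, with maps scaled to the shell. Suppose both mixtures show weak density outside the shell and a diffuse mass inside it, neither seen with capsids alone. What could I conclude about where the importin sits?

My first thought is that those basic tails bind nucleic acid avidly, and enclosed RNA would look like a diffuse interior mass. Anything carried by the core protein, though, would also appear in capsids alone. To escape that subtraction, it would have to arrive with the importin, survive four columns including both ion exchangers, and enter preassembled shells. A visible mass would take roughly hundreds of kilodaltons per capsid, meaning RNA at around a percent or more of the importin's weight. That seems unlikely after this purification, and A260/A280 would readily check it.

I also wonder whether the tails really cancel, since importin could rearrange them. But they are already inside the control capsids, and binding outside would draw them outward. Rearrangement could alter density near the wall, but is a poor explanation for a net interior gain with the shells scaled alike.

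I would therefore conclude that importin binds outside, probably to exposed tails, and that some most likely sits inside too. It is too large for the pores, so entry would imply transient opening or partial reassembly. The interior assignment remains an inference from added density, and weak, averaged features won't give me copy numbers or a binding pose.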